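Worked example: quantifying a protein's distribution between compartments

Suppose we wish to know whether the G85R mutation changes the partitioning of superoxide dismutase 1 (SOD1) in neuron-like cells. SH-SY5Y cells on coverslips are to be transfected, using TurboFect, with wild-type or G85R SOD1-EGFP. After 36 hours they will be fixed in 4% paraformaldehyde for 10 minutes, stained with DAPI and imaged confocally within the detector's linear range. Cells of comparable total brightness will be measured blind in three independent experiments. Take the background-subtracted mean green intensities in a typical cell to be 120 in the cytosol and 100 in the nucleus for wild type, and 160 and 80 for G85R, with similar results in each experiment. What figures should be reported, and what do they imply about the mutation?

Let's divide within each cell, so that overall brightness cancels. Wild type gives a nuclear-to-cytosolic ratio of 100/120, or 0.83, and G85R gives 80/160, or 0.50. Now we ask whether anything we added could have produced that gap.

EGFP adds about 27 kDa to a 16 kDa subunit, which slows passage through nuclear pores and may alter the absolute ratios. Both constructs carry it, however, and we are comparing similar expression levels. Cleaved EGFP would spread through both compartments and pull the ratio towards one. To explain the gap, wild type would need to release much more of it than the less stable mutant, which is unlikely.

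Paraformaldehyde can dim EGFP and allow slight redistribution while it crosslinks, and TurboFect can stress cells. Both treatments are shared, though, and would have to act very differently on the two constructs to shift the ratio by 40%. Nothing here suggests that, and DAPI contributes little to a properly configured green channel.

We therefore report nuclear-to-cytosolic ratios of 0.83 for wild type and 0.50 for G85R, a 40% decrease, or equivalently cytosolic-to-nuclear ratios of 1.2 and 2.0, a 1.67-fold increase. The final figures should be per-cell ratios averaged within each experiment, with the spread across the three experiments. G85R shifts SOD1-EGFP towards the cytosol. These ratios describe relative concentrations, since total amounts also depend on compartment volumes, and they leave open whether the cause is reduced import, increased export or cytosolic retention.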